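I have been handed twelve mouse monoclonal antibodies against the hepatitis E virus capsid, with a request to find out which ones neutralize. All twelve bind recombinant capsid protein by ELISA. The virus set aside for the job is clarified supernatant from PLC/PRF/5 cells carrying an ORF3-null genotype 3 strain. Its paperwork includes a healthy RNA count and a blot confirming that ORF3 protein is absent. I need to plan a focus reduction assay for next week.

My first question is whether these antibodies can reach the capsid. The blot cannot answer that. Although ORF3 normally drives envelopment, PLC/PRF/5 cells release the knockout in nearly wild-type amounts, still wrapped in membrane. Using it untreated could make me discard good antibodies, and pelleting would leave the membrane on.

I will strip it as I would wild type. One volume of 10% (w/v) sodium deoxycholate goes into nine volumes of supernatant for 2 hours at 37°C. I will then spin it in a 50 kDa polyethersulfone ultrafiltration unit at about 3,300 × g for 10 minutes and keep the retentate. If identically processed virus-free medium harms my cells, I will add buffer exchanges.

After titrating the treated stock, I can pilot about 100 focus-forming units with fourfold antibody dilutions for 1 hour at 37°C. The evidence for shielding is limited to one strain and a few sera, so known positive and negative sera go first, against treated and mock-treated virus. Dose-dependent neutralization appearing only after treatment would indicate that our stock was shielded.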